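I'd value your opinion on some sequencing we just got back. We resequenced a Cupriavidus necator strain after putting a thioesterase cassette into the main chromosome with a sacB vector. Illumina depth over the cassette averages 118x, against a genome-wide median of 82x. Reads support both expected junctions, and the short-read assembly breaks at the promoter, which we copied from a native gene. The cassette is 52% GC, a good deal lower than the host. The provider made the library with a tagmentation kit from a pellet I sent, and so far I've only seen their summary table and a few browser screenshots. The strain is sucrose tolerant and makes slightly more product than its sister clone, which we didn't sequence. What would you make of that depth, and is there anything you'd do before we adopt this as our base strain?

My best bet is a single copy, with depth inflated by library bias. A ratio of 1.44 is plausible for a 52% GC cassette in a roughly 66% GC host, because tagmentation and PCR often under-represent GC-rich DNA. The assembly break is expected at a repeated promoter, and slightly higher production could be ordinary clone variation.

Before adopting it, ask for the FASTQ and BAM files and work through these explanations, likeliest first.

1. GC bias. Plot depth against GC in windows of about 500 bp, leaving out the copied promoter. If native windows near 52% GC also sit around 118x, the excess is explained.
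2. Chromosomal position. A growing culture has more DNA near the origin, and the genome-wide median includes the other replicons. Compare the cassette with 20 to 50 kb on either side. If the flanks are similarly raised, the cassette isn't amplified.
3. Retained vector or a duplication, perhaps in only some cells. Sucrose tolerance can come from a sacB mutation, and both correct junctions can be present in these arrangements. Map against the parent genome plus the complete plasmid, looking for backbone coverage, doubled depth over the homology arms, unexpected junctions and reads from the unmodified locus. Also patch onto the vector's antibiotic. If anything turns up, restreak and rescreen, or move to the sister clone.

For a base strain, I'd also get long-read sequencing of both clones from single-colony, stationary-phase cultures. It is inexpensive, and reads spanning the cassette and both arms into native sequence settle the structure. If that isn't available, use PCR from outside both arms plus ddPCR on digested DNA against a nearby gene, since PCR alone can miss a larger duplicated allele.

If you find one copy, no backbone and no worrying variants against the parent, adopt it and freeze the bank from the culture you sequenced. Compare three or four independent cultures of each clone before crediting the production difference.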